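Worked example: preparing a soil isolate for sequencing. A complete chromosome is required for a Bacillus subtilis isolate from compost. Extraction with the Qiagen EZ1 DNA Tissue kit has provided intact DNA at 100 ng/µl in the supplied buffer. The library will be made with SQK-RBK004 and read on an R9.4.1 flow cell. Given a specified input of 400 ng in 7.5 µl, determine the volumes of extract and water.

Dividing mass by concentration gives 4 µl, which is twice the volume above which EZ1 buffer is reported to inhibit rapid library preparation. Sodium azide is the suspected cause. Always choose the smaller of 2 µl and the calculated volume, even when this sacrifices mass. The answer is therefore 2 µl of extract and 5.5 µl of water, supplying 200 ng. Purification is unnecessary, since roughly 125 ng can suffice for closure. The threshold remains unconfirmed, but it can be tested by barcoding a series of extract volumes alongside bead-purified DNA.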